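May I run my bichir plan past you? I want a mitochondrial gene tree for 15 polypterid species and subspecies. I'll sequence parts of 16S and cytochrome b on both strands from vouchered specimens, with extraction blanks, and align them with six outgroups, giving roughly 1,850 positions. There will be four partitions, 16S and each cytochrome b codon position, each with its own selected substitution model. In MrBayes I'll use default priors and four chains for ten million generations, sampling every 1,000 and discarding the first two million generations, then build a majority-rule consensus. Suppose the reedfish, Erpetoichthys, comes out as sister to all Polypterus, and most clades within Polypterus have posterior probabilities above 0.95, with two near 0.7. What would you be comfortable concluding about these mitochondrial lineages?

MrBayes samples trees in proportion to their posterior probability, with three heated chains exploring more freely and swapping states with the cold chain that you record. Support values are meaningful once that sampling has covered the plausible trees. So could it settle on one local peak and merely look converged? That would take well-separated, competing solutions that even the heated chains rarely cross between. With only about 21 taxa, 1,850 positions and four partitions, this is a small problem, and ten million generations is generous. You retain about 8,000 trees per run, and the default is two independent runs, whose agreement you'll see in the usual split-frequency output. I wouldn't expect a different starting tree to change your clades.

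I'd therefore be comfortable concluding that, among your sampled mitochondrial lineages, the deepest split separates Erpetoichthys from a monophyletic Polypterus, assuming that node is among the strongly supported ones. That also fits the conventional division into two genera. The clades above 0.95 can be reported as well-supported mitochondrial groups under your models, with 16S and cytochrome b both informing the same maternal history.

The two nodes near 0.7 are the favored arrangements, but roughly 30% of the posterior goes to alternatives at each, most likely because few substitutions mark those branches. Show them with their values, describe them as unresolved, and build your discussion on the well-supported groups.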